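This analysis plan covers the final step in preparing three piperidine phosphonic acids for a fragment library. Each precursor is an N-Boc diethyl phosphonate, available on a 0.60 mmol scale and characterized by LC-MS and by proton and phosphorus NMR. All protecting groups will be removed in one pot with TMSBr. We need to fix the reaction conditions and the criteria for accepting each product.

The customary first attempt would use TMSBr alone and trust protonation to protect the amine. However, anhydrous cleavage may supply too little acid, leaving nitrogen open to the ethyl bromide released from the esters.

We will therefore include both dry 3-mercaptopropyl silica and triethylamine from the outset. Because these conditions have limited support, each compound will be piloted at 0.10 mmol. The substrate, 0.40 mmol of base and 0.32 g of silica at 1.25 mmol thiol/g will be suspended in dry acetonitrile under nitrogen. TMSBr (0.80 mmol) will be added dropwise at 0 °C, and stirring will continue at room temperature until quenched aliquots show complete cleavage.

The filtrate will be evaporated, combined with aqueous methanol washes of the silica, stirred for an hour and desalted by ion exchange.

Acceptance will require the correct mass and no species 28 units heavier. After desalting, methylene signals near 3.9 ppm will indicate monoester. Signals near 3.2 ppm will indicate N-ethylation and prompt a shorter repeat with more thiol.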